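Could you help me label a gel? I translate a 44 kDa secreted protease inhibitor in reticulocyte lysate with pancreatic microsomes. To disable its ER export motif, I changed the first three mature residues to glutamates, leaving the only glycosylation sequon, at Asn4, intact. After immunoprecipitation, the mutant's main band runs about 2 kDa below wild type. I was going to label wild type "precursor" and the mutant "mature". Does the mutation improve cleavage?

Both may be cleaved. Acidic residues between the cleavage site and a nearby intact sequon can prevent glycosylation, leaving the mutant 2–3 kDa lighter. Wild type can carry a glycan even with a working export motif beside it. A retained signal peptide adds about 0.11 kDa per residue, so size alone cannot decide.

1. Make N4Q as a glycan-free standard, N4Q with your glutamates, and N4Q with blocked cleavage.
2. Treat membranes with and without proteinase K. Read protected bands, since untranslocated precursor can mimic glycoprotein.
3. Run all five constructs together until the 26 kDa marker leaves the gel.
4. If your mutant matches N4Q and the double mutant, below wild type, label it cleaved and unglycosylated. If it runs above the double mutant, it carries a glycan. If those two standards differ, use the uncleaved one to separate failed cleavage from charge effects.
5. Confirm with Endo H, which should lower wild type and leave an unglycosylated mutant unmoved.

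Evidence for this effect is narrow and results vary between labs, so let these controls decide your labels.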